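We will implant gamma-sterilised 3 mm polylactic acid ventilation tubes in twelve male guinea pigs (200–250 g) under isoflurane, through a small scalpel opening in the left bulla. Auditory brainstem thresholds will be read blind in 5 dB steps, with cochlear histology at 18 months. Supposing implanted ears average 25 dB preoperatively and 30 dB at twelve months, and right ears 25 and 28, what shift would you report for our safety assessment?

The implanted ears worsen by 5 dB and the unoperated ears by 3 dB, giving a net shift of 2 dB. The right ears account for ageing and other changes shared within each animal.

Only the left bulla is opened, so any lasting surgical injury would be counted as an implant effect. That would matter if there were a substantial loss to apportion. However, a small bulla opening leaves the ossicles and cochlea untouched, a scalpel avoids drilling noise, and conductive loss from blood or fluid usually clears within weeks. Surgical damage would also raise thresholds, so it could not plausibly be hiding a harmful implant. Here surgery and implant together add only 2 dB, less than one measurement step, leaving almost nothing for a sham operation to explain.

The straightforward reading holds. Report a 5 dB shift from baseline and a control-adjusted shift of 2 dB, with a confidence interval from the twelve paired differences. These means indicate no meaningful hearing loss from implantation at twelve months, with hair cell survival to be reported from the 18-month histology.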